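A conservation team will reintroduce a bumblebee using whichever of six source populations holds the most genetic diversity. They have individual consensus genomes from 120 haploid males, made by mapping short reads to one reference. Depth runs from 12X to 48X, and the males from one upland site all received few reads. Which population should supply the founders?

**1. What could distort the ranking?**

Shallow genomes miss non-reference alleles, so the upland bees may look falsely uniform.

**2. Why not use only sites called in nearly every male?**

Variable sites fail most often. That rule can discard most variation and favor reference-like sequence, merely concealing the bias.

**3. How should the team rank the sources?**

Plot distance to the reference against depth and keep males above where it flattens. Within populations, average pairwise differences per jointly called site, allowing missing calls elsewhere. Express upland diversity relative to equally shallow males from one well-sampled population, over the same regions.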